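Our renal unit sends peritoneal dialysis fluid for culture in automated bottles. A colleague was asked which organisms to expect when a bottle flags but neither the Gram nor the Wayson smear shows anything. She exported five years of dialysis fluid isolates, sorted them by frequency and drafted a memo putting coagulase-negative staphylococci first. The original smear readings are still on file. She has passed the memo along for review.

The memo assumes that every organism is equally easy to overlook. In adult blood bottles, staphylococci seldom escape both stains, while yeasts, mainly Candida albicans, can make up around half of what does. Dialysis fluid may differ, so she should check the original readings. For each group, she needs the fraction missed by Gram and the fraction of those missed again by Wayson. She should multiply both by the group's prevalence, scale the products to total one, and reorder the memo accordingly. A frequently overlooked minority could well come first.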